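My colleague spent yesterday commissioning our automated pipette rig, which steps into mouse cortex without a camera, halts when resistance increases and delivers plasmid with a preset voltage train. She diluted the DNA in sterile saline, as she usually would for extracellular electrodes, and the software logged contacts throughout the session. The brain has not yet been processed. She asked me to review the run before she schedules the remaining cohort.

The log cannot justify proceeding. A robot detects membranes just as a person does, and saline can pass that test while yielding no transfected neurons.

She should reload with plasmid in a potassium gluconate whole-cell internal at pH 7.3 and 290 mOsm. The software should stop at 8–10% over baseline, release pressure and withhold the train until spikes appear, probing quiet contacts with 2–5 ms currents of 10–200 nA.

The case against saline is still narrow, so she should examine yesterday's brain and two prepared the new way before committing the cohort.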